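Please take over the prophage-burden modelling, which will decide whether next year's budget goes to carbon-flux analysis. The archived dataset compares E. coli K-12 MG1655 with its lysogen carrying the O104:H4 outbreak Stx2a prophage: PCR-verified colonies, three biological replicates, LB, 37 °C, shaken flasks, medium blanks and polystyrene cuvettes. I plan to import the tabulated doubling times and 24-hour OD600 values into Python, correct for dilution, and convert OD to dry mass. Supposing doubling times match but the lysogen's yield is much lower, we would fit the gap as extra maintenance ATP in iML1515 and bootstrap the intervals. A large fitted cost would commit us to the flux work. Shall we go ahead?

Optical density measures light scattered by the cells still in suspension. The proposed fit turns a difference in scattering into a difference in biomass produced, and then into ATP spent, so both conversions need to hold.

Medium colour and cuvette background are covered by the blanks, and suitable dilution deals with detector nonlinearity. PCR confirms that the prophage is present, but says nothing about its behaviour overnight. Stx2 prophages can induce spontaneously, and lysis late in the culture could lower the 24-hour reading while leaving early doubling times almost unchanged. Altered cell size or clumping could also change the OD per gram. Tabulated endpoints cannot show whether the lysogen stopped growing early or peaked and then declined.

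Even a real biomass deficit need not reflect maintenance. Cells in LB consume a succession of amino acids and other nutrients, and a prophage that alters host regulation could leave later substrates unused. That would give matching early growth and a lower yield with no extra ATP demand. Indeed, a constant drain large enough to cut yield sharply would tend to slow growth as well, unless uptake rose to compensate. The archive contains no uptake measurements, so iML1515 would assign any of these effects to the one parameter allowed to vary. Bootstrapping could then put a narrow interval around a cost that does not exist.

There is a substantial risk of a misleading fit, and it is fairly certain that these data alone cannot identify maintenance ATP. Before committing the budget, make one change: base the decision on a small repeat of the LB comparison that follows OD, weighed dry mass, extracellular phage DNA and remaining nutrients through 24 hours. Falling biomass with rising phage would point to lysis, and equal dry mass to an optical effect. Flux work would be justified if a real deficit remains without lysis, with nutrient consumption distinguishing unused substrate from less efficient growth.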